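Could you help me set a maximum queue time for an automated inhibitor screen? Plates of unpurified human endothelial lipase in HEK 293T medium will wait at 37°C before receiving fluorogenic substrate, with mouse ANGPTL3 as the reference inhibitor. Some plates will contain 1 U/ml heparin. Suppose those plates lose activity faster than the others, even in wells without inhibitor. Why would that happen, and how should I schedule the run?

Heparin can accelerate the loss of this enzyme's activity in warm conditioned medium, and your dose can cut the half-life by roughly 40%. The reason is unknown. It might act on the lipase itself, or something in the stock or medium might be responsible, so don't count on a new supplier to fix it.

Base the schedule on a time course. Read enzyme with heparin or vehicle after 0, 15 and 30 minutes at 37°C, and add heparin to a spare 30-minute vehicle aliquot just before reading. A gap that develops only with incubation indicates faster decay. If the last-minute addition lowers the signal, suspect direct inhibition or readout interference, equalize heparin and try another substrate.

Calculate inhibition as 1 − (test well / inhibitor-free well), using wells with identical heparin and warm time. Otherwise decay can produce false hits.

That dose also blocks your reference inhibitor. Run the screen at 0.008 U/ml heparin, queue the plates at 4°C or 22°C, where decay is much slower, and give each exactly 30 minutes at 37°C.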